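A second test adds little when whatever deceives the first can deceive it too.

A fragile drug milled with a carrier may appear properly incorporated by thermal, diffraction and infrared tests. Much of it can nevertheless be gone, probably through heat and shear, because none of these tests establishes intact content.

Similarly, several tree-building methods can assign a bacterium to the same wrong genus. All begin with one sequence alignment and inherit its mistakes, which come to light when the sequences are realigned. Both cases need a check from outside the agreeing set.

**Worked case**

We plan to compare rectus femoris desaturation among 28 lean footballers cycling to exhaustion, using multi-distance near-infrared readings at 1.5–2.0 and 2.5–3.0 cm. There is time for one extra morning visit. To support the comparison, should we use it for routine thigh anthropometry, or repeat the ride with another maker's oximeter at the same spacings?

Another oximeter is like another tree method or powder test, because it keeps the original weakness. Every reading includes fat, which, unlike thin pigment, survives the slope calculation. It changes less than muscle and probably lessens all the falls, making better-padded players seem less responsive.

Choose anthropometry, since agreement between pairs or devices cannot exclude dilution even in lean players. Include fat thickness at the exact probe site, and regress each pair's fall on it. Check whether the longer pair gives higher total hemoglobin, suggesting layering. If thicker fat predicts smaller falls, account for thickness when comparing players.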